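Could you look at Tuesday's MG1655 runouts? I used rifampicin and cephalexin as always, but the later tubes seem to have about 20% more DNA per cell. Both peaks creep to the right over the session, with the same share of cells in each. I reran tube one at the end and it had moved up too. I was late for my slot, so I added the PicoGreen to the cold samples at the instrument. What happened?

Most likely the PicoGreen was still equilibrating while you ran the samples. Dye takes time to enter fixed cells and bind, especially in the cold, so they brightened as they sat and warmed. Tube one moving up shows that the change happened during the session, and the constant peak proportions mean the chromosome distribution stayed the same.

Tuesday's data are probably usable. Gate the peaks separately in each tube, assign their chromosome numbers from your usual MG1655 pattern in that medium, and calculate origins per cell from the fraction in each. Avoid applying tube one's fluorescence calibration across the session. Also plot fluorescence against time for the earliest files, since drift during acquisition can broaden the peaks. If they overlap, use a shorter time window or restain leftover fixed cells.

For the next session:

1. Wash out the fixative and bring the samples to room temperature at similar cell densities, so that each has the same amount of dye per cell.
2. Add your usual PicoGreen concentration from one fresh working dilution, and leave the tubes in the dark for 30 to 60 minutes. If you dilute before running, keep the final dye concentration the same in every tube.
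3. Run your reference tube twice, ten minutes apart, and start once its peak positions agree within about 2%.
4. Run that tube and fluorescent beads at the beginning, middle and end.

The beads test the less likely explanation, instrument drift. If the cells brighten while the beads hold steady, allow longer for staining. If both move, give the laser a full warm-up, prime the fluidics to clear bubbles, and ask the facility to check the instrument if it continues. Keep the same low flow rate throughout.

When you are next short of time, add the dye before leaving your bench and carry the tubes in foil at room temperature, so they stain while you set up.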